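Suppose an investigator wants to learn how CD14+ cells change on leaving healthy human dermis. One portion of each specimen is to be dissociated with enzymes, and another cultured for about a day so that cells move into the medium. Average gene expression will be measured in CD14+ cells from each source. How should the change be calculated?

The natural first attempt is to subtract the digest average from the emigrant average. To see what that measures, write each as a mixture. Let f be the share of digest RNA from CD1c+ dendritic-like cells, with expression X, and let the CD1c− macrophage-like cells have expression Y. Use g, X′ and Y′ for emigrants. On a linear scale,

Digest = fX + (1 − f)Y

Emigrants = gX′ + (1 − g)Y′

Difference = g(X′ − X) + (1 − g)(Y′ − Y) + (g − f)(X − Y).

The final term requires no cell to change. The subsets differ transcriptionally, and g can approach 1 because CD1c− cells can stay in the tissue, so this term can masquerade as maturation. Measuring X′ − X directly avoids it. The following recipe is workable, though not a proven improvement, and yields are small.

1. Free the dermis with 0.14 U/ml dispase overnight at 4 °C.
2. Digest one portion for 120 minutes at 37 °C in 200 U/ml collagenase IV and 100 U/ml DNase I, using enzymes that spare your markers.
3. Collect emigrants from another after 24 hours in RPMI containing 10% FCS, 50 U/ml DNase I and 25 µg/ml gentamicin.
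4. Select live CD45+HLA-DR+CD3−CD19− cells that are neither autofluorescent nor XCR1+.
5. Place each CD1c boundary using a fluorescence-minus-one control, initially including dim positives because culture can lower CD1c slightly.
6. Sort CD14+CD1c+ cells from both sources, and store the CD1c− fraction.

Do not assume that g equals 1, since direct evidence is thin and results differ among labs. In two or three donors, count both subsets in fresh digests, emigrants including adherent cells, and digested remaining tissue. If CD1c− cells disappear or CD1c+ totals grow, culture each sorted subset for 24 hours to test for death or conversion.

If CD1c− cells remain in roughly their original numbers and emigrants are CD1c+, report X′ − X as the combined effect of emigration, isolation and culture. If many CD1c− cells emigrate, confirm the subsets with other markers and report Y′ − Y as well.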